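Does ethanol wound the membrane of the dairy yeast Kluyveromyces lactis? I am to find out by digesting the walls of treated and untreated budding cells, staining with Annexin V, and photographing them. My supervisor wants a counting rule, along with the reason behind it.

Digested S. cerevisiae binds Annexin V at bud scars without added stress, so counting everything mistakes background for injury. The cause is unsettled. Division might leave phosphatidylserine exposed, or digestion might hurt the membrane there, but either justifies exclusion. The evidence comes only from images and doesn't cover my species or ethanol. I'll therefore add Calcofluor white and see whether untreated patches sit mostly on chitin rings. If so, I'll drop ring patches, keep all others, including those on chitin spots, and compare the percentages of positive cells.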